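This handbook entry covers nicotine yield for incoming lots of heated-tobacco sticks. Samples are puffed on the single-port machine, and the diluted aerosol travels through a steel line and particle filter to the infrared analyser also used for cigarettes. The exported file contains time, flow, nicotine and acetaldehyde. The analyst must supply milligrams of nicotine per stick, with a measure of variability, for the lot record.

1. Begin every run with a cleaned line and fresh filter, because built-up condensate can absorb nicotine, lowering and delaying later readings.
2. Choose a dilution that preserves filter flow and leaves nicotine's tail quantifiable, since either failure distorts yield.
3. Profile each new product over ten or more sticks, plotting yield and nicotine's delay behind acetaldehyde. The onset of loss is poorly established, and steady cigarette results cannot predict it.
4. **Retain sticks from the first, ending before delay increases or yield decreases.** Plan initially on three or four. Never discard them as conditioning, because a later plateau can understate delivery. Longer runs require stable timing and recovery.
5. Multiply total diluted flow by the full time integral of background-subtracted mass concentration. Use a common temperature and pressure so the volumes match.
6. Record the cutoff and the mean and spread of several run averages, so that variability includes reassembly.
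7. Confirm that cleaning restores the response, test carryover with air puffs, and compare with chromatographed pad extracts, since fresh filters can also retain nicotine.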